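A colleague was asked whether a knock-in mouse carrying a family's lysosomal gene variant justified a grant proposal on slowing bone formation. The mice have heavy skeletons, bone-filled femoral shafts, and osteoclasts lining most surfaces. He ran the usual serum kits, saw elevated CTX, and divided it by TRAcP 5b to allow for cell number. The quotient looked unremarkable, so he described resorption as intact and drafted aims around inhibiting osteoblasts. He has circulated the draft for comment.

In a dense skeleton rich in osteoclasts, serum CTX can run at two or three times normal while the individual cells remove almost nothing. The likely reason is the huge cell population on the expanded surface, and raised parathyroid hormone may contribute. His division assumes that each cell secretes a normal amount of TRAP, yet a lysosomal variant could reduce that as well and leave a reassuring quotient. Evidence for the correction is thin, so he must measure resorption itself before building aims on it.

The filled shafts mean he should use spleens, from about six knock-ins and six littermates. He should collect them early, as badly affected mice may not outlive three to four weeks. Beforehand, he should derive a decision margin from the spread among wild types.

Each well of a mineral-coated 24-well plate receives one million splenocytes, 25 ng/ml M-CSF, and 50 ng/ml RANKL, with fresh medium every second day. On day seven, he should count multinucleated TRAP-positive cells in companion wells, remove cells from the test wells with 10% bleach, and measure the cleared area. Because that tests only mineral dissolution, he also needs longer bone-slice cultures with CTX measured in the medium.

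He should then express resorption per osteoclast for each mouse and estimate the knock-in/wild-type ratio with a confidence interval. An interval wholly beneath the margin establishes a resorption defect, and the aims should turn to osteoclasts. Poor ruffled borders, weak acridine orange signal, or rescue with the normal gene would back this up. An interval containing the margin calls for more mice, while scarce osteoclasts suggest failed differentiation.

An interval above the margin on bone shows capable cells, without ruling out inhibition in the living animal. His present aims would still require positive evidence, such as faster formation on calcein labeling.

Finally, thick osteoid or cupped metaphyses should prompt serum calcium, parathyroid hormone, and gastric pH measurements. A shared acid secretion defect can add rickets, which an osteoclast-specific knockout would disentangle.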